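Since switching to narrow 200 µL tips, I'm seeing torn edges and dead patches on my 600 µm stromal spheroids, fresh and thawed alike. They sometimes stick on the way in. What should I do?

Switch to wide-bore tips with an opening of at least 1 mm, ideally nearer 1.5 mm. A standard 200 µL tip has an opening of roughly 0.5 mm, so your spheroids are almost certainly being squeezed and scraped. The sticking, and the same damage in fresh and thawed samples, both fit that.

Until you have some, cut the ends off ordinary tips with a sterile blade, checking for burrs, or use a wide-bore 1 mL tip or sterile transfer pipette. Pre-rinse with serum-containing medium or 1% BSA in PBS to stop spheroids clinging to the plastic. Draw up a little medium first, aspirate slowly, and keep them near the opening and away from bubbles. You can then touch the tip to the receiving medium and let them sink out. If one lodges, gently expel it rather than pulling harder.

To confirm, transfer about ten fresh spheroids with each tip type, leave ten untouched, and compare live/dead staining two hours later. The wide-bore group should match the untouched one. If it still shows damage, slow down and check whether your aspirating tip touches them during medium changes. Leaving a little medium behind helps.

Leave torn spheroids out of quantitative experiments, and expect any that were frozen after narrow-tip handling to carry that damage through thawing.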